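About ten millivolts can separate a fluorescent redox sensor's midpoint, where half of it is oxidized, from that of its enzyme-linked version. The attachment possibly strains the protein. Use the free sensor's figure and cells appear more oxidizing than they are.

Polymer doses travel badly too. Short chains clump coated beads only at concentrations far above those extrapolated from long chains, perhaps because they enter the coating. Both predictions assume that the new material behaves like the old.

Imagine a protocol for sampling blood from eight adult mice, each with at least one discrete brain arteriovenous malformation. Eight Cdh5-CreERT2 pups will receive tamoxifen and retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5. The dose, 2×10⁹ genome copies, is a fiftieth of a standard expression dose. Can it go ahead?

That fraction ties us to a standard built for something else, and its assumptions survive division. The expression dose corresponds to the free sensor or the long chains. It presumes that we want many cells affected, and newborn vessels may be extra responsive besides. We should expect dozens of lesions and lost mice.

Even 1×10⁹ copies yields nearly sixty. Let the desired count set the dose: 3×10⁷ gives about two, with adult survival. As this is a rough figure, pilot it alongside 1×10⁷ and 1×10⁸. By chance, about 15% of brains should then have none, so assuming 80% survival, enrol at least twelve Cre-positive pups to obtain your eight.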